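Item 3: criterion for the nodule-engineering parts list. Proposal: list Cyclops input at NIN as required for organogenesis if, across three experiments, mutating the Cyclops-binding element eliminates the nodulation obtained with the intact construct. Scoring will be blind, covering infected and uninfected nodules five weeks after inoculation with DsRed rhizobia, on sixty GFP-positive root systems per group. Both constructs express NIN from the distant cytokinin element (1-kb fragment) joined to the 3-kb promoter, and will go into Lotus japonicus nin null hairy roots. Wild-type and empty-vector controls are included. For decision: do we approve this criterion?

Mutating a binding site in a complementing transgene shows what the gene needs only if the transgene retains the regulatory alternatives available at the native locus. That is a reasonable assumption for a compact gene whose control region fits into the construct. NIN is regulated across tens of kilobases, and this construct joins two selected pieces, a 1-kb cytokinin element and a 3-kb promoter, while discarding the intervening and surrounding sequence.

Such a construct may rescue nodulation with little expression to spare. If omitted enhancers normally support cortical NIN expression, the Cyclops element could become indispensable simply because its backups have been removed. The mutation would then abolish nodules in all three experiments, although the same change in the chromosome would leave organogenesis intact. Successful rescue by the intact construct does not exclude this, since it shows that the fragments suffice without showing that they reproduce native redundancy. The possibility is substantial because cytokinin signalling can initiate nodules downstream of Cyclops, and Lotus cyclops mutants still form primordia.

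Other risks are better covered. Counting uninfected nodules helps prevent an infection defect from being scored as failed organogenesis, and DsRed distinguishes the two classes. Sixty transformed root systems per group, blind scoring and repetition should absorb ordinary hairy-root variation. The empty vector reveals any background, and five weeks is adequate for normal nodulation. None of these measures restores the missing sequence, however, and the wild-type control carries no mutation in the element.

The criterion should not be approved as worded. The experiment can proceed, but loss of nodulation should be entered as a requirement for the element within this particular construct, which is itself useful for engineering. A general listing should depend on editing the same element at the endogenous NIN locus and scoring it in the same way. If organogenesis also disappears there, the element can be listed as required under rhizobial inoculation. If nodules still form, even uninfected ones, the entry should remain specific to the construct.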